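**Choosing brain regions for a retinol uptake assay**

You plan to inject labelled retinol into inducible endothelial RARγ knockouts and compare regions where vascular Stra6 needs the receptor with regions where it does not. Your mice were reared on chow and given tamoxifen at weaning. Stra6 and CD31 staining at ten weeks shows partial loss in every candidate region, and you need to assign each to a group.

**Possible cause:** Vitamin A in chow turned Stra6 on before deletion. Leftover expression can last for weeks, so a dependent region could be assigned to the independent group. Extending the wait is unreliable.

**Remedy:** Remap the regions in new litters, deleting the receptor while Stra6 is still low.

1. Put dams on vitamin A-free food at embryonic day 14 and wean pups onto it, watching their growth. Liver stores may defeat a later start.
2. At four weeks, inject knockouts and Cre-negative littermates intraperitoneally with 2 mg tamoxifen daily for three days.
3. At five weeks, supply matched food containing 14,000 IU/kg vitamin A to bring control expression back. Keep some of each genotype depleted.
4. At six weeks, measure the Stra6-positive percentage of CD31-positive vessel length, scoring strong and weak staining separately.
5. Group regions by 1 − (knockout induction / control induction), where induction is refed minus depleted signal.

**Checks:** This schedule has had little testing. In each region, confirm deletion, a low depleted signal and full recovery in controls. Keep your original map as a record of maintenance, which may work differently.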